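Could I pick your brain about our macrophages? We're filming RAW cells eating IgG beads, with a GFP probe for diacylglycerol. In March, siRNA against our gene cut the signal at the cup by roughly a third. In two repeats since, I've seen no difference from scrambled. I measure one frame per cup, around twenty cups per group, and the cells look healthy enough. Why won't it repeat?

My best bet is that one frame per cup is too noisy to measure a change that size. DAG rises and falls within a few minutes, so catching cups at slightly different stages could create or hide a one-third difference. March could be the misleading result.

I'd consider these causes, in order:

1. Cup timing and sampling differ between groups. Image every 10 to 15 seconds, align traces to cup closure, and compare peak and integrated signal. Twenty cups from one transfection still amount to one biological replicate.
2. The knockdown was weaker in the repeats. RAW cells transfect inconsistently, and looking healthy says nothing about depletion. Check each run by blot or qPCR at 48 to 72 hours, aiming for at least 70% loss. If it's poor, use fresh siRNA and consider electroporation.
3. Probe expression varies. Subtract background, divide cup signal by cytoplasmic signal, and use dim to moderate cells within a fixed brightness range. A red membrane marker also corrects for folded membrane at the cup.
4. The cells or beads have drifted. Thaw a vial close to the March passage and opsonize fresh beads at the same IgG concentration, since strong stimulation can mask a partial defect.

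The quickest check is to reanalyze all three experiments blind, using full traces if your movies allow it, and test any saved lysate or RNA. If the March effect vanishes, it was probably frame selection. If it survives and only March had good depletion, fix the transfection.

Then run three independent transfections with scrambled and two different siRNAs, collecting about 30 cups from at least 15 cells per group, and compare experiment means. Start recording before adding beads so you catch whole events, and score failed cups too, because measuring only successful ones can hide a phenotype.

If depletion stays erratic, move to CRISPRi or a knockout. If it's good and the traces overlap, the gene probably has little effect on cup DAG under these conditions.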